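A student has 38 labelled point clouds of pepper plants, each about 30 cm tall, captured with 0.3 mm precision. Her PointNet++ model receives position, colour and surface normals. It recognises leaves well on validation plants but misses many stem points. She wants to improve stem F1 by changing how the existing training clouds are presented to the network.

**Would adding 0.3 mm of coordinate noise help?**

It may do almost nothing, probably because positions remain easy to memorise.

**What should she try instead?**

After computing normals and scaling to unit height, she should compare unclipped Gaussian jitter at σ = 0, 0.02, 0.04, 0.08 and 0.12, drawn independently per coordinate at each load. Only training coordinates change.

**Should she discard settings that obliterate the stems?**

No, these can improve stem F1 by some 15 points. That benefit is not widely established, so she should locate the validation plateau across seeds, searching higher if necessary.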